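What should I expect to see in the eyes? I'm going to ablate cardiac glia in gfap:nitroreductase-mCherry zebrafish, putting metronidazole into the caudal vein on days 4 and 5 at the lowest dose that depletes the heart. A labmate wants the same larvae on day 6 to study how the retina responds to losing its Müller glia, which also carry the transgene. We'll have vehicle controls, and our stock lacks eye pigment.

Best answer: People usually worry that pigment will hide the retinal signal, but your stock takes care of that.

The weak point is the assumption that a dose sufficient near its entry point will also suffice far away. Being able to reach a place says little about how much gets there. A bolus weakens as it mixes, so one adjusted to barely work at its first stop may do very little at later ones.

Your first stop is the heart, which probably sees a brief high concentration, though that hasn't been measured. The retina gets what remains after dispersal. Metronidazole can enter nervous tissue, but your labmate could end up examining largely intact eyes and deciding that the retina doesn't respond to glial loss. You might also take those bright eyes as proof that your injections failed.

Expect clear cardiac depletion with little or no detectable retinal change. Venous delivery can separate two populations that the promoter labels together, which suits your experiment well. Your labmate should bathe a separate set of siblings.

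Keep the injected animals' eyes as your off-target control. Measure mCherry in both organs, subtract background, and compare each with vehicle. About eight larvae per group is a reasonable start for the heart, but the evidence for retinal sparing is thin and partial loss remains possible. Decide how much you could tolerate, and use enough larvae for the retinal confidence interval to exclude it.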